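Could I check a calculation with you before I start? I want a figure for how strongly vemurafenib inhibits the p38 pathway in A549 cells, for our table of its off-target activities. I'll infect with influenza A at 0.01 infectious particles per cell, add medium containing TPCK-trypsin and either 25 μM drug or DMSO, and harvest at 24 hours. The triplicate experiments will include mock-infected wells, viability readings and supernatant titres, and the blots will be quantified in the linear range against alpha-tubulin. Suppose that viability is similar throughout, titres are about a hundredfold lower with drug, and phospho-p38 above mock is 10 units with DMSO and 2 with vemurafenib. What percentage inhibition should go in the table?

The arithmetic gives (10 − 2)/10, or 80%, but reading that as pathway inhibition requires both sets of cells to receive the same stimulus. Each component therefore needs examining for what else it does.

DMSO is matched between arms, and any activation of p38 by trypsin, medium changes or handling should largely be removed by subtracting the corresponding mock. Similar viability argues against cell loss, and tubulin corrects for loading. None of these is likely to produce a fivefold difference.

Trypsin, however, also activates the haemagglutinin of progeny virus, allowing repeated rounds of infection. Only about 1% of cells are infected initially, so the phospho-p38 signal at 24 hours depends mostly on how far the virus has spread and replicated. Vemurafenib cuts virus output a hundredfold, which means that the treated wells probably contain far fewer infected cells and much less of the viral material that activates p38. Tubulin counts infected and uninfected cells alike and cannot correct for this. A fivefold fall in stimulus could account for the whole result, and that is readily compatible with a hundredfold fall in titre. The drug might inhibit p38 signalling and thereby restrict the virus, but blocking the virus by any other route could give the same blot. Dividing by titre would not help, because the signal need not be proportional to released virus.

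No percentage for p38 pathway inhibition should go in the table from this experiment. It supports only an 80% reduction in infection-associated phospho-p38 alongside much reduced viral growth. To obtain the intended figure, pretreat uninfected A549 cells with a range of vemurafenib concentrations and apply a fixed stimulus, such as anisomycin or TNF, for roughly 15–30 minutes. Measure phospho-p38 against total p38, together with phospho-MK2 or phospho-HSP27 for pathway output, and report the inhibition for that named stimulus.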